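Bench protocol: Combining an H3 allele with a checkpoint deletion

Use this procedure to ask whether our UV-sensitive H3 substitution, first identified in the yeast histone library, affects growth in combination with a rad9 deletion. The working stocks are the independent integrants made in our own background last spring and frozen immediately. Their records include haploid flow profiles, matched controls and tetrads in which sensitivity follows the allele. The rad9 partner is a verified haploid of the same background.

Unvalidated library stocks need ploidy testing and rebuilding, because they can hide secondary mutations or be diploids that still mate. These integrants have already cleared that process, so cross them as usual.

1. Streak both parents from the freezer to limit passaging.
2. Mate, sporulate and dissect beside a control cross to establish normal spore survival.
3. Score the markers at both histone loci and RAD9 to identify each genotype.
4. Compare double mutants with singles and wild type. Consistent death or unexpectedly poor growth confined to the doubles indicates a genetic interaction.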